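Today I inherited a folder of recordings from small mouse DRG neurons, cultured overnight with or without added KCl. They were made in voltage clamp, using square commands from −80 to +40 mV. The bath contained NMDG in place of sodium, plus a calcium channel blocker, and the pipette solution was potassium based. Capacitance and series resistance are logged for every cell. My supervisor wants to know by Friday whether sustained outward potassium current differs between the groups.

Do I need anything beyond square commands? They can mislead when depolarized cultures are compared by the current needed for a first spike. The sudden onset recruits sodium channels before they inactivate, so a cell can pass that test while having lost much of its ability to fire. In that experiment I would add ramps, score the failures, and drive the steps to fourfold rheobase.

But these cells were voltage clamped without external sodium. Inward sodium current contributes nothing to my measurement, and I am reading a graded current directly, with no all-or-none spike to mask a change. The standard step analysis is right.

I'll apply the same recording quality criteria to both groups, paying attention to voltage error from series resistance. Then I'll subtract leak, average the outward current over a fixed window near the end of each command, and divide by capacitance. I'll plot current density against voltage and compare the curves, treating voltages as repeated measurements within each cell. Friday's report on sustained potassium current can come from the files I already have.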